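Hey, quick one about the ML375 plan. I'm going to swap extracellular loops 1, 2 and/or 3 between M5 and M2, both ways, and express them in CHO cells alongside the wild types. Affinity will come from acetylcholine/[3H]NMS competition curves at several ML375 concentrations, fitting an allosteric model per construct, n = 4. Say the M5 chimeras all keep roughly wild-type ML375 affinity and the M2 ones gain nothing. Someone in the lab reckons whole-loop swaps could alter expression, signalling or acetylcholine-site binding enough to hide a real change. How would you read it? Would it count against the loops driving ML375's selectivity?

The question is whether anything besides ML375 binding could hold its fitted affinity constant across the chimeras. Loop swaps can certainly change expression, but receptor number sets the size of the binding signal and does not alter affinity unless ligand is appreciably depleted. Signalling is not the readout, and variable G protein coupling mainly affects acetylcholine binding. Changes in acetylcholine or NMS affinity are accommodated by fitting each construct with its own measured NMS Kd, while cooperativity has separate parameters. To conceal a real loss, errors would have to cancel it closely in several M5 constructs and also conceal the reciprocal gain in M2, which is very unlikely.

The radioligand does more than report occupancy, since its exit is influenced by the loops and can be slowed by modulators. NMS leaves M5 slowly, so a short incubation could bias the fits. However, that bias should vary among constructs and would hardly restore wild-type values each time. Similarly, lipophilic ML375 can partition into membranes and stick to plastic, while its solvent can perturb binding slightly. With comparable membrane amounts and matched solvent, these effects, like filtration and washing, are largely shared and would not erase a selectivity difference of tenfold or more.

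Finally, an M2 chimera could bind ML375 invisibly if cooperativity with both acetylcholine and NMS were neutral. That makes the absence of gain weaker evidence on its own, but cannot explain why M5 retains its affinity while carrying M2 loops.

The result therefore does count against the extracellular loops driving ML375's selectivity, especially if the triple swap behaves like the rest. It does not exclude contacts with loop residues conserved between the subtypes. Reporting Bmax, NMS Kd, acetylcholine affinity and cooperativity for each construct should answer the objection, and transmembrane swaps are the logical next step.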